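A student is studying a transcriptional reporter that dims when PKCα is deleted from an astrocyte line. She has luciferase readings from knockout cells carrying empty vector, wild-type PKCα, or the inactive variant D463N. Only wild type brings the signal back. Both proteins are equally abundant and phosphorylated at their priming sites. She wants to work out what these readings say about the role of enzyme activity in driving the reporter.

Test D463H alongside D463N, and measure their ATP affinities before attributing the signal to catalysis. The reason follows from what produces a rescue.

As a simple model, write the signal above background as S = P × F × C. Here P is the amount of primed protein, F is its competence for conformation-dependent interactions, and C is its relative catalytic activity, or simply 1 if catalysis is irrelevant. Blots establish P. A signal near zero therefore implies that either F or C is near zero, without identifying which. Isolating C requires an inactive mutant that preserves F.

Bound nucleotide helps shape a kinase, so F may depend on occupancy. Rearranging Kd = [free kinase][ATP]/[bound kinase] gives occupancy = [ATP]/([ATP] + Kd), neglecting ADP. Suppose ATP is 2 mM and wild-type Kd is 5 µM. A 100-fold affinity loss, typical of D463H, gives 2/2.5, or 80%. A 1,000-fold loss, which D463N exceeds, gives 2/7, or 29%. This plausibly explains, without proving, why D463H mimics or exaggerates wild type while D463N diverges.

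The procedure follows from these terms.

1. Obtain Kd for ATP and ADP by thermophoresis, using 50–100 nM labeled full-length protein, 10 mM MgCl₂, and twofold dilutions from millimolar nucleotide. Unsaturated curves give only lower bounds, and a single thermal shift cannot supply Kd.
2. Convert each ATP Kd to occupancy.
3. Probe F through dephosphorylation, degradation, and 1% Triton X-100 partitioning at 0, 4, and 24 hours in 500 nM PMA. Weight the mutant nearest wild type most heavily.
4. Hold P equal and read the reporter for both mutants and wild type against empty vector.

Any mutant rescue shows that catalysis is dispensable here, though D463H could bypass it through gain of function, so check for excess signal at endogenous levels. Uniform failure despite near-normal regulation points toward C. Corroborate that with acute inhibition, noting that ATP-competitive inhibitors also perturb F.

Laboratories do not all see the same allele difference, so verify it in these astrocytes through step 3.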